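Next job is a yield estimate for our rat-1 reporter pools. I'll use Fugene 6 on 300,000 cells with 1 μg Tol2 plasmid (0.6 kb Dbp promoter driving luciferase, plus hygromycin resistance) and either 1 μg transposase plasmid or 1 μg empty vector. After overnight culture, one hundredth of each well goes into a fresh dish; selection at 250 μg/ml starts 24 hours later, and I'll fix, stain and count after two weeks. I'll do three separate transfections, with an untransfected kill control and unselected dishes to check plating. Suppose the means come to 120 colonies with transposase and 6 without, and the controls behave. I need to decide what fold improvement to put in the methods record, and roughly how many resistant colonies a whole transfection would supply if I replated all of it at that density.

The comparison uses a single reporter plasmid, and Tol2 efficiency can vary with cargo size and sequence, while selection depends on how well the resistance cassette is expressed. Another construct might therefore give a different ratio. That would matter if I were claiming a general efficiency for Tol2, but I need the yield of this plasmid in these cells. Both arms receive the same reporter and the same total DNA, so the experiment measures exactly what the record needs.

The improvement is 120 divided by 6, or about 20-fold. Because the denominator rests on only about 18 colonies across three dishes, I'll keep that as a round figure and list the individual counts beside it.

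Each dish received one hundredth of a well, so replating everything at the same density should give about 12,000 resistant colonies with transposase, compared with about 600 without. That would take 100 equivalent dishes or the same total area. Plating losses are already included in the counts and need no further correction. These are colony yields, since some cells may have divided before replating and produced sister colonies.

The methods record will read: "In rat-1 cells, cotransfection with Tol2 transposase increased hygromycin-resistant colony yield from the Dbp-luciferase plasmid approximately 20-fold (means of 120 versus 6 colonies per 1% plated, three transfections), equivalent to roughly 12,000 colonies per transfection of 300,000 cells."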